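Dear student,

Anyone imaging myelin would assume that a microscope which shows healthy sheaths will also show sick ones. Yet degenerating sheaths thin into faint bridges that confocal imaging can render as gaps, probably because they are below its detection limit.

Likewise, streptavidin normally outlines a larval zebrafish's liver. When liver cells overproduce UHRF1, staining fades with age, probably as they abandon their specialised work, and an existing organ looks absent. Both measurements falter just where the tissue suffers.

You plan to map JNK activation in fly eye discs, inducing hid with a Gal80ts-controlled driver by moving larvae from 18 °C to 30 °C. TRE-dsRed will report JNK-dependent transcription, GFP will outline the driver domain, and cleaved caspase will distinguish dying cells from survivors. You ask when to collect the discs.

Your map also needs suffering tissue to stay visible. Dying cells are your thinned sheaths or altered livers, and if their dsRed fades, you will credit the whole response to survivors. I only suspect this in your system. Better optics or another label help in those cases, but neither could restore a lost reporter.

In wing discs, the schedule decides the answer. Six hours of hid induction barely raises puc-lacZ, while adding 6 h of recovery labels both populations. Sixteen hours plus recovery depletes it in dying cells, probably because apoptosis is far advanced.

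So try 6 h and 12 h pulses, collecting after 0, 6, 12 and 24 h at 18 °C. With the longer pulse, expect dsRed to peak around 6 h into recovery. Choose whichever schedule best shows it in caspase-positive cells, even if fewer die.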